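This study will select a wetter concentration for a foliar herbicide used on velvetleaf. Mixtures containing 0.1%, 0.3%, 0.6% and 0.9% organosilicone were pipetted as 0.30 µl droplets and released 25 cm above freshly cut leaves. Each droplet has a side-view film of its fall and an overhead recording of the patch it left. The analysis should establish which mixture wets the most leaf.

The primary outcome will be wetted area, A, traced from overhead at one fixed time after all patches have settled. Volume and height are matched, so mixtures will be ranked by mean A, with the gain and its uncertainty reported for each concentration step.

We will not rank by spread diameter over filmed diameter, D/D₀. Pipetting can trap bubbles in surfactant droplets, more often in stronger mixtures. Air enlarges D₀ without adding liquid, so this ratio can fall while coverage rises.

Any normalisation will use the diameter of the liquid alone, Dₗ = (6V/π)^(1/3) = 0.831 mm, giving the index √(4A/π)/Dₗ.

Because the evidence for bubbles is narrow and qualitative, we will inspect our own pre-impact frames and film surfactant-free controls. Droplets exceeding Dₗ by more than the control scatter will be flagged, and their air fraction estimated as 1 − (Dₗ/D₀)³. Oversized droplets without visible bubbles will prompt a weighing check of delivered volume. Finally, we will repeat the ranking with bubble-free droplets, since bursting bubbles can themselves enlarge a patch.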